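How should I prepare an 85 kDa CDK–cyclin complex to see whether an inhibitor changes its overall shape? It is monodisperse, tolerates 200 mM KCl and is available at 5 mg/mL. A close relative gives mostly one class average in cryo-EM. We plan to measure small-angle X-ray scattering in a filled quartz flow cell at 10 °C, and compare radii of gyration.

Best answer: Your analysis assumes randomly oriented molecules, so the relative's behaviour is worth a moment's thought. In a film only tens of nanometres thick, particles can nearly all face one way, probably because they adhere to the air–water interface. With CDK–cyclin complexes, that streaks cryo-EM maps and can justify a peptide additive.

Such alignment needs a surface within reach of most of the molecules being measured. In your filled cell, the beam crosses bulk liquid with no air boundary, and the complexes tumble freely.

Prepare the sample as usual. Exchange it into plain buffer, spin out aggregates and measure a few concentrations with and without inhibitor. Subtract an exactly matched blank for each, including any inhibitor solvent, and compare the radii from linear Guinier fits.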